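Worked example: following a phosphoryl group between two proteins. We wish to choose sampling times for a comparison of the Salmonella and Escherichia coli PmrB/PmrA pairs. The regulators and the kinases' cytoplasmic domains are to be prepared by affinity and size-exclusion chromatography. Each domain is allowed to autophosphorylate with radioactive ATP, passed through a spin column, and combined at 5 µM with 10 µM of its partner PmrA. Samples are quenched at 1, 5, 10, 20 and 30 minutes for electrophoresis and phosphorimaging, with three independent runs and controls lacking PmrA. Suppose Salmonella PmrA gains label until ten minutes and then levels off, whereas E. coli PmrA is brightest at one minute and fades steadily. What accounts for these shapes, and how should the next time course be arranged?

Once the spin column has removed ATP, you are following a finite pulse of label from PmrB to PmrA and then to inorganic phosphate. The PmrA band reflects the balance between arrival and loss, and loss can come from both spontaneous hydrolysis and PmrB's phosphatase activity. With PmrA in twofold excess, the donor should run out before the acceptor does.

One concern is that residual ATP could reload Salmonella PmrB, making continuous turnover look like a stable product. That would require enough ATP to replace a substantial share of the label, which is unlikely after effective desalting. Check that PmrB empties as PmrA fills and that their summed signal does not rise.

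Another is that the E. coli signal might fade through protein degradation or a contaminating phosphatase. Either would have to remove much of the signal within minutes, which is unlikely after two purification steps. A protein stain will reveal degradation, while your controls lacking PmrA show whether the donor itself is stable.

The likeliest reading is that Salmonella PmrA accumulates label until transfer is largely complete and then loses it slowly. E. coli PmrA receives label quickly, peaks at or before about one minute, and is dephosphorylated faster, probably through stronger PmrB phosphatase activity. Your first sample has missed its rise, so you cannot yet assign it a transfer rate or peak height.

Next, sample both pairs at zero, 10, 20, 30 and 60 seconds, then at 2, 5, 10, 20 and 30 minutes, adding 60 minutes to look for Salmonella decay. Keep temperature and magnesium matched, quench in SDS without boiling, and express both bands relative to starting PmrB label. To assign the loss to PmrB, follow isolated phosphorylated PmrA from each species with and without its kinase domain.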